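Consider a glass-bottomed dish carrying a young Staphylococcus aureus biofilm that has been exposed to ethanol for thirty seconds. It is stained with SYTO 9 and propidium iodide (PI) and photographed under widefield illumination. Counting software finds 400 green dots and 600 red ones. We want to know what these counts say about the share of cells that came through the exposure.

Start with what each cell can bind. Intact cells, numbering I, exclude PI and have green interiors. Damaged cells retaining nucleic acids, R, have red interiors. Damaged cells that have apparently lost them, H, give PI no target, yet SYTO 9 persists at their perimeter.

Widefield blur fills in these rings, so the green fraction is

G = (I+H)/(I+R+H).

The intact fraction is

F = I/(I+R+H), giving G/F = 1+H/I.

Because H cannot be negative, 40% is an upper bound on survival among imaged cells, and 60% is a lower bound on damage. If H equalled I, F would be 20%.

Counting more dots cannot separate I from H. Instead, resolve the green cells by structured illumination, in separate channels and alongside untreated and killed controls. Count filled and hollow cells, then calculate F. Support it with colony counts, since intact cells need not be viable.

The bounds fail if extracellular PI commonly makes intact cells look red. Ring evidence is qualitative and mixed between laboratories, so measure H for each treatment.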